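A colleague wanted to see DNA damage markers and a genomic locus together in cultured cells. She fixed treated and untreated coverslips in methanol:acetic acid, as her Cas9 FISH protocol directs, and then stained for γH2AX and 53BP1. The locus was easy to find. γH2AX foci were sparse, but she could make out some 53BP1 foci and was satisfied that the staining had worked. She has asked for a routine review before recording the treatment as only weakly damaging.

These slides cannot support that conclusion. Her fixative extracts histones, so sparse γH2AX is expected even in damaged cells. Faint 53BP1 foci can persist through the same treatment and are no evidence that histones stayed.

She should begin again with new cells and move the acid to after the antibodies. That means 5 minutes in prechilled methanol at −20°C, a PBS wash, blocking in 1% BSA, overnight primaries at 4°C and an hour of fluorescent secondaries at room temperature. The stained cells then spend 20 minutes in fresh, cold 1:1 methanol:acetic acid at −20°C and get three PBS washes before FISH.

She may worry about stripping the antibodies, but the foci generally remain in about the same numbers with no crosslinker. They may stand out less, and the two markers may score as less colocalized, which she should not interpret as biology.

Reports from other groups are mixed. She should verify that her revised protocol, FISH included, gives the same dose response as methanol fixation alone, paying most attention to mild damage.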